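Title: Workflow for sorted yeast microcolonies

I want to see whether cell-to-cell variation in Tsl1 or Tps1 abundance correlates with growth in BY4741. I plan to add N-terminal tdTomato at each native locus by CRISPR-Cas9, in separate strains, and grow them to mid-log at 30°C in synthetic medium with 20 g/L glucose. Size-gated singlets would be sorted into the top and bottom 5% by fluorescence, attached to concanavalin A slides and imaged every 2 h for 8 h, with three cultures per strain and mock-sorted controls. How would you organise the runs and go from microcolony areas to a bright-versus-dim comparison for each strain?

A cell in this experiment first has to grow on glucose with a tagged trehalose enzyme complex. This matters most for Tps1, whose loss prevents normal growth on glucose. A seriously disruptive tag would therefore be obvious before sorting, and growth matching the BY4741 parent would make it an unlikely explanation for any difference. Scarless editing also keeps the native promoter in control.

The cell next experiences a wait, a brief passage through sheath fluid, and attachment. Prolonged starvation or chilling would change its growth state, but minutes of handling should cause mainly a short lag, shared by both fractions. Its fluorescence reflects the preceding hours, since tdTomato matures slowly, so sorting itself cannot appreciably change its rank. Back in warm medium, its descendants may drift towards average behaviour, which would shrink the contrast without creating one.

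Slow growth also allows more fluorophore to accumulate and mature. Reduced dilution is a real contribution to abundance, while maturation alone would shift brightness by roughly 10% between rates of 0.3 and 0.4 per hour, probably little beside the separation of the tails. The result remains a correlation.

The plan can proceed with one culture of each strain on each of three days, staggered to keep waits short. Bright, dim and size-gated mock samples should be collected into medium in rotating order and attached sparsely in neighbouring wells at 30°C, with untagged cells defining background. Each single founder is tracked, and the slope of natural log area against time from 2 to 8 hours gives its growth rate, using at least three frames before any merger. Non-dividing founders are reported separately, and the first interval indicates lag. For each culture, the mean bright rate minus the mean dim rate gives one paired difference. Each strain is then summarised by its three differences, their mean and confidence interval, alongside the full distributions and the mock. A consistently negative difference means that higher abundance marks slower growth.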